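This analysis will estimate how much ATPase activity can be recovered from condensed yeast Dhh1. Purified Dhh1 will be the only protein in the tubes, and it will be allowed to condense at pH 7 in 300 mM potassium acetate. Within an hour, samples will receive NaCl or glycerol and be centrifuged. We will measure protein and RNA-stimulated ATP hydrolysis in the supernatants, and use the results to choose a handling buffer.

Add NaCl or glycerol to the fresh condensates as planned, because either one disrupts condensates of Dhh1. Relying on these additives would be risky with yeast Edc3 or Pat1, whose condensates resist them as far as they have been screened and call for an early arginine titration. These tubes contain Dhh1 alone, so the ordinary comparison is appropriate.

The work will proceed in the following order.

1. Confirm by microscopy that condensates are present, record the time, and reserve an unspun sample to represent total protein.

2. Divide the suspension among a buffer control, an NaCl series and a glycerol series, mixing it before each transfer. Match the final volume, pH and Dhh1 concentration. The pH matters because acidity promotes condensation.

3. Give every tube the same incubation, and image it again.

4. Centrifuge the tubes together. Run equivalent volumes of total sample and supernatant on a gel, keeping the bands within the linear range of the stain. Calculate the soluble fraction as supernatant intensity divided by total intensity.

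5. Measure initial ATP hydrolysis rates with the same ATP and RNA concentrations throughout. Subtract the rate of a blank without protein, and divide by the amount of Dhh1 to obtain specific activity.

6. Assay never-condensed Dhh1 with the same final amount of each additive. Salt can weaken RNA binding, so this control separates inhibition of the assay from failure to recover the enzyme.

7. Calculate recovered activity as the soluble fraction multiplied by the ratio of the sample's specific activity to that of its matched control. Repeat with independent preparations, and report the mean and spread.

We will select the lowest NaCl or glycerol concentration that gives reproducibly high recovery of active Dhh1, and apply it on the day the condensates form.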